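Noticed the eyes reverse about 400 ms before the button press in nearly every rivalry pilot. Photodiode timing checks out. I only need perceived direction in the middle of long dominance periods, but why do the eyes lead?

That lead is normal, and it won't hurt your measurement. The eyes and the button follow much the same perceptual change, but the button takes longer to register it, for three reasons.

1. The eyes have the faster route. Following responses begin roughly 100 ms after a change in visual motion, whereas choosing and pressing a button takes around 400 ms or more, even for an obvious reversal. This probably accounts for most of your gap.

2. Rivalry transitions are gradual. The new percept often spreads across the stimulus, and eye velocity can follow the shifting balance while the observer waits until one direction clearly wins.

3. Scoring affects the exact figure. Marking the start of the velocity change gives a longer lead than marking its zero crossing, as does timing the new key press rather than the release of the old one.

For your purpose, just trim the ends of each period. If the buttons define the periods, I'd discard the first 300 ms after a press and the last second before the next one. The end needs the bigger margin because the eyes have already turned while the old percept is still being reported, and the lead varies from switch to switch. If the eyes define the periods, about 500 ms off each end is a sensible start.

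Keeping periods of at least three seconds will leave you plenty of signal. Remove blinks and fast phases, then take the sign of the median slow-phase velocity, remembering that the slow phase moves with the perceived motion. Leave windows with velocity near zero unlabelled, since they may reflect mixed perception or weak following.

If you report agreement between eyes and buttons over whole runs, first shift the presses back by each person's median lag, or the ordinary delay will count as error. Otherwise, you can go ahead with the setup as it is.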